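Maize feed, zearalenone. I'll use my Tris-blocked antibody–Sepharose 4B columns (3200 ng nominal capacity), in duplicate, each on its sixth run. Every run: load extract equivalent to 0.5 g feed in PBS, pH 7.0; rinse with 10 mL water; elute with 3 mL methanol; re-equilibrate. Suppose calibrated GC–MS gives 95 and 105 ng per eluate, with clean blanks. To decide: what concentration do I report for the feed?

Each eluate represents 0.5 g of feed, and the clean blanks leave nothing to subtract. The duplicates therefore give 190 and 210 ng/g, each 5% from their mean.

These columns have already had five methanol elutions, so could antibody damage be making both read low? Methanol releases zearalenone by disrupting binding, but with brief contact and re-equilibration in buffer, immobilised antibody generally regains most of its activity. Some capacity may be lost with each cycle. However, about 100 ng is only 3% of the nominal 3200 ng. Even a column that had lost three quarters of its sites would hold 800 ng, eight times the amount found. Capacity would have to collapse almost completely to limit this load, which is unlikely after five short exposures, so reuse gives me no reason to adjust the result.

The mean is 100 ng per eluate, and 100 ng ÷ 0.5 g = 200 ng/g.

**I will report 200 μg/kg (0.20 mg/kg) zearalenone, as the mean of duplicates, without recovery correction.**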